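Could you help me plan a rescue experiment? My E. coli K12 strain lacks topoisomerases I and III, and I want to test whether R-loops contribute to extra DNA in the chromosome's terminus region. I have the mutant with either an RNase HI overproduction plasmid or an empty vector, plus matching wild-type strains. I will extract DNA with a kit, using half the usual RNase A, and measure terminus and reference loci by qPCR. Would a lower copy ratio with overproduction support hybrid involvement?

Yes, it would, and you can use the ordinary rescue design.

These strains and this extraction do cause trouble when the readout is an S9.6 blot. That antibody binds leftover double-stranded RNA, which gives an especially strong background in the mutant without RNase HI overproduction. A fainter rescued spot then fails to identify the signal as hybrid. Your measurement, however, is DNA copy number by qPCR. There is no antibody to cross-react, so you have no need for an RNase III digest.

1. Grow at least three independent cultures of each of the four strains. Match the medium, temperature, plasmid selection and any induction, and harvest at the same growth phase, since replication activity affects copy ratios.
2. Extract all the DNA by your planned procedure and dilute it to similar concentrations.
3. Choose a reference locus outside the region you expect to be amplified. Check both primer pairs with dilution series and confirm that each gives a single product.
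4. Run both loci for every sample in technical replicates, with no-template controls. Include DNA from a stationary-phase wild-type culture as a calibrator with approximately equal copies of the loci.
5. Calculate ΔCq as the terminus Cq minus the reference Cq. Subtract the calibrator's ΔCq to obtain ΔΔCq. If both reactions double their product each cycle, the relative copy ratio is 2 raised to the power of −ΔΔCq. Otherwise, correct for the measured efficiencies.
6. Compare the overproducing mutant with its empty-vector partner, treating independent cultures as the replicates. Use the wild-type pair to see whether the plasmid shifts the ratio by itself.

If the mutant has an elevated ratio and overproduction reproducibly moves it toward the wild-type value, report that as good evidence that DNA:RNA hybrids contribute to the extra terminus DNA.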